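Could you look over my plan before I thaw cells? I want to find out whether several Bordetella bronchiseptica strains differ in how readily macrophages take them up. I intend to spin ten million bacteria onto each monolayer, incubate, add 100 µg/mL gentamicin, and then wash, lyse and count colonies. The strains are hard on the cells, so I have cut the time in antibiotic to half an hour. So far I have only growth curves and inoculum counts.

Start at 1 mg/mL gentamicin, because your dose may leave extracellular survivors after half an hour. You may recover only 0.01% of input from inside the cells, so even 99.9% killing could leave ten times your signal.

That starting dose has limited support, so check every strain. Treat the full inoculum in cell-free medium with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C, wash, and plate everything. Use the lowest dose that repeatedly gives no colonies. Also drop the spin, which hastens damage and lets gentamicin into macrophages.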